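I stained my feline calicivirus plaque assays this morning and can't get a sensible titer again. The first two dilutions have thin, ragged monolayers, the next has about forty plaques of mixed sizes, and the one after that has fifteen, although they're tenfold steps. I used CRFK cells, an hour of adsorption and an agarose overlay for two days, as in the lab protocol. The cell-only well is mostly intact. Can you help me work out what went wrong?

The ragged wells are probably just confluent infection. The real problem is forty followed by fifteen, when you would expect about four.

1. Secondary spread is likeliest, given the mixed sizes. Remove the inoculum completely, let the agarose set fully before moving plates, and try fixing at 24 to 36 hours.
2. Carryover can flatten the series. Change tips and mix thoroughly at every dilution.
3. Monolayer damage can mimic plaques, and your control is only mostly intact. Keep cells wet, cool the overlay to about 40°C, and fix before removing it.

Check today's plate under the microscope. Small satellites around large plaques suggest spread, while holes without rounded cells at their edges suggest damage. Repeat with two independent dilution series and an overlaid mock, switching to methylcellulose if damage persists.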